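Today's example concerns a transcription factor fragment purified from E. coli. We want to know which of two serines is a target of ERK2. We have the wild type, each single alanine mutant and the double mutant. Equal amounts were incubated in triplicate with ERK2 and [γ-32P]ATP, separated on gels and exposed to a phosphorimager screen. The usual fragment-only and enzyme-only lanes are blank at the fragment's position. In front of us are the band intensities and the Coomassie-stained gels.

You may hesitate when you hear that the substrate came from bacteria. Remember when that matters. If you enrich a digest and identify phosphopeptides by mass spectrometry, you see phosphate regardless of when it was attached. Sites can then appear intermittently without any added kinase, and you need replicated controls through the whole workflow. The evidence on how common this is remains mixed, so check your own preparation whenever you do that experiment.

Now look at what we are detecting. Our signal is phosphorus-32, which entered the tube with the ATP. Any phosphate acquired in the bacterium is unlabelled and leaves no mark on the screen. The blank lanes also tell us that neither preparation produces this band alone. We can therefore read the gel in the standard way.

First, make sure that the image is not saturated. Draw equal boxes around the fragment bands and subtract the local background from each.

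Second, divide each intensity by the amount of fragment in that lane, estimated from the Coomassie stain, so that uneven loading does not mislead you.

Third, express each mutant as a fraction of the wild type on the same gel. Calculate the mean and spread across the three reactions.

Fourth, interpret the pattern. If one substitution removes nearly all the label and the other changes little, the first serine is the likely target. If each removes part and the double mutant loses essentially everything, both contribute. If the double mutant is still labelled, there is at least one more site to find.

Finally, word your conclusion to fit the experiment. You have identified the serines needed for labelling by this ERK2 preparation in vitro. A substitution can also affect folding or recognition, and what happens in cells requires cellular evidence. But you have no old phosphate to subtract from these counts, and you can proceed with the gels you already have.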